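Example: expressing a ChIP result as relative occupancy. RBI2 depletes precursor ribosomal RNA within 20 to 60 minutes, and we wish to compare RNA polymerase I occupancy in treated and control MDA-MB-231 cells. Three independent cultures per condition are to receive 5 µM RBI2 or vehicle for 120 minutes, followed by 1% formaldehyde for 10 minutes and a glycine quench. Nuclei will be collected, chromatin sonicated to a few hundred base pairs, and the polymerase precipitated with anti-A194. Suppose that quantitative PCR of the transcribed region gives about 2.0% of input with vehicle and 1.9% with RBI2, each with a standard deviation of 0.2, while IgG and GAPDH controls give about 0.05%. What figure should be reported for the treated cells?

The cells are fixed at 120 minutes, whereas precursor RNA falls within 20 to 60 minutes. Polymerase I crosses a ribosomal gene in a matter of minutes, so the ChIP records occupancy around the time of fixation and retains no memory of the first hour. Could occupancy have dropped and then recovered? That would require the effect to reverse while the drug was still present, and nothing here suggests it. More to the point, an earlier dip would not alter the quantity being calculated, which compares treated and control cells at the same stated time. We simply label the result with that time.

The signal is strong enough for a ratio to be meaningful. Both polymerase values are nearly 40 times the IgG and GAPDH background of 0.05% of input.

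Relative occupancy is the treated value divided by the vehicle value, so 1.9/2.0 = 0.95. Subtracting background first gives 1.85/1.95, which also rounds to 0.95.

Each standard deviation is about 10% of its mean. Scaled to the vehicle mean, the results are 100 ± 10% for vehicle and 95 ± 10% for RBI2. With three cultures per condition, the standard error of the difference is 0.2 × √(2/3), or about 0.16% of input. The observed difference of 0.1 is smaller than this, so it provides no evidence of a decrease. A rough 95% confidence interval for the ratio runs from 0.7 to 1.2, which allows a modest change but excludes a large loss of polymerase.

We report polymerase I occupancy after 120 minutes of RBI2 as **about 95% of the vehicle control** (standard deviation 10 percentage points, n = 3), with no detectable change in the transcribed region.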